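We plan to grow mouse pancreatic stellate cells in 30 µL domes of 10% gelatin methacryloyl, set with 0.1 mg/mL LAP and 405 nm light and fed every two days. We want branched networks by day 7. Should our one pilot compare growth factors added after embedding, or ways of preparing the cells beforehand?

Your cells must endure a chemical reaction before being asked to perform. Harm at such a stage lowers later function and can look like natural unresponsiveness. Immunologists report something comparable in the brain's outer membrane: fewer T cells survive stimulation if the tissue is digested first, possibly because digestion weakens them.

For you, curing comes first and growth factors second, so you could waste the pilot trying to activate round cells that are actually dying. Even mild doses of LAP plus light can kill stellate cells, probably through radicals.

Pilot the preparation. Compare untreated cells with cells given 5 mM N-acetylcysteine for two hours before harvest, washing three times with PBS so that gelation is preserved. Stain for live and dead cells on day 7, expecting better survival and networks after pretreatment.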